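Drink enough water, and your urine's osmolality, its total concentration of dissolved particles, can drop from 800 to 200. Analysts divide metabolite readings by this number to allow for dilution. A signal that stays perfectly flat therefore comes out four times higher, and someone reports a metabolic response.

Now take tendon. X-rays reveal a repeating spacing in collagen, and stretch is quoted as a percentage of its starting value. Methylglyoxal treatment shortens that value, so fibrils reaching the very same final spacing seem much more extensible. Each time, the point of comparison has moved, and the change is booked to the wrong account.

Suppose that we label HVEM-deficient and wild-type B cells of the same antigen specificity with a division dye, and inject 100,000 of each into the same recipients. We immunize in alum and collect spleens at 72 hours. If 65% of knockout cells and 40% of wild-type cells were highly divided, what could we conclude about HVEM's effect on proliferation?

Ask where that 40% comes from. It's our point of comparison, yet it belongs to cells seeking the same limited T cell help as the knockouts. Drinking lowers osmolality, treatment shortens the spacing, and HVEM-deficient competitors reduce their neighbours' division. Reading all 25 points as faster knockout proliferation would overstate the case.

There is one difference. The chemist already has the raw numbers that expose the problem. Nothing in these mice shows what wild-type cells would have done beside ordinary neighbours.

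So we need as many mice again, receiving wild-type littermate cells with the same reference preparation, dose and immunization. Imagine that both populations there reach 60%. The control gap is zero, so the corrected gap is still 25, yet the knockouts have gained five points and their partners have lost twenty. Co-transferred cells can't be assumed to hold still. Estimate knockout minus littermate and partner minus partner separately, with confidence intervals, and credit the knockout cells with only the first.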